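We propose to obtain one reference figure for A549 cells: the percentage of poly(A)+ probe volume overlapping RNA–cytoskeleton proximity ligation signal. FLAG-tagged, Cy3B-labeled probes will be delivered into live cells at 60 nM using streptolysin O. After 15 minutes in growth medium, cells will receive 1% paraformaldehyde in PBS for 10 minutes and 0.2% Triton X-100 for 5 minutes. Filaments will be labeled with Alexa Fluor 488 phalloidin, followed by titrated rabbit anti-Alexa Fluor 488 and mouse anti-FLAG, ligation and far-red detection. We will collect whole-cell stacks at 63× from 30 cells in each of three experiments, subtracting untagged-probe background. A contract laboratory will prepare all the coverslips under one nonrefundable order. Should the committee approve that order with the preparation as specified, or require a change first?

The fixation is what I would hesitate over, since the order cannot be repeated for free. With much less crosslinking, Triton would wash out soluble messenger RNA and leave the filament-bound fraction, inflating the percentage. With much more, the lysine-rich FLAG epitope could be masked and the mesh would hinder antibodies and enzymes, deflating it. Ten minutes in 1% paraformaldehyde is mild, but it precedes the detergent, and formaldehyde preserves both F-actin and its phalloidin binding. For an assay that needs enzyme access, that is a sensible position. I would worry about PBS and weak fixation if microtubules were the target, but phalloidin reports only actin.

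Could delivery distort the cells? Heavy streptolysin O treatment causes leakage and rounding, while too little admits no probe. Similarly, a very short recovery leaves pores open and probes unbound, while a long one allows probe degradation and redistribution. Fifteen minutes in calcium-containing growth medium is reasonable for resealing and hybridization. At 60 nM, the probe should label a sample of the abundant poly(A) tails, and a percentage of probe volume does not require labeling them all.

Next I consider the detection. Excess antibody would produce chance ligations and merged spots, and too little would miss contacts, but titration is already specified. The untagged probe measures signal that arises without FLAG. Antibody binding can quench Alexa Fluor 488, yet my measurement uses Cy3B and far red, so that does not matter. Amplification products are much larger than the contacts they mark, which makes the figure specific to this assay, but overlap is exactly what the proposal sets out to report.

I find nothing that justifies altering the preparation, and I am fairly confident it will give a usable figure. The committee should approve the order as specified, with the result reported as poly(A)+ proximity to F-actin.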